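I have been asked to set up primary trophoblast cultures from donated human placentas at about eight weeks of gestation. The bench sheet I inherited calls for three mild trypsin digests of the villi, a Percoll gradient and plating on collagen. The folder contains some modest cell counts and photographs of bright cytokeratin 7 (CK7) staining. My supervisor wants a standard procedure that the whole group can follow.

I first need to know what remains in the tissue after digest three. In early rhesus villi, later digests can supply far more trophoblasts, at much higher purity, with little stroma left after Percoll and plating. That evidence is narrow and may not transfer to human tissue, so I need a pilot.

I will collect eight rounds separately at 37 °C. The first two get 10 minutes without agitation, in 0.1% and then 0.2% trypsin. The other six get 30 minutes each in 0.2% with agitation. Each harvest receives serum to 10% before filtering, gradient separation and plating.

Those photographs cannot establish purity, because CK7 alone also counts cells that coexpress vimentin. At 24 hours I will stain for both markers and score CK7-positive, vimentin-negative cells as a percentage of all nuclei.

Our procedure will keep the rounds that reach 90% and also yield, attach and thaw well. I will record cumulative digestion time and set the endpoint where yield drops or vimentin-only cells increase.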